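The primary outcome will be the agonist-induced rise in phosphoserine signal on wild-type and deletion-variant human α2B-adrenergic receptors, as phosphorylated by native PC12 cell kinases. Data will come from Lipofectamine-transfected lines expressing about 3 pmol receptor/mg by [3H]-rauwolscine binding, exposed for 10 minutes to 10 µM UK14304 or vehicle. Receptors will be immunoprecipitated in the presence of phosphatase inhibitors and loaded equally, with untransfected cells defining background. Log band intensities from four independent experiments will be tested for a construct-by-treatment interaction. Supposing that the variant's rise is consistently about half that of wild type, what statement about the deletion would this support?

G protein-coupled receptor kinases recognize agonist-occupied receptors and phosphorylate them, in this subtype mainly on the third intracellular loop. With equal receptor loading and background removed, the rise over vehicle measures agonist-driven phosphorylation per receptor, and the interaction on the log scale tests whether the fold rise differs between constructs.

Kinase supply could explain the difference only if the variant line had substantially less GRK2 activity. Both lines, however, share the PC12 background, transfection method and receptor density, so any effect of overexpression should fall on both alike. There is no evident reason for a small receptor deletion to deplete the kinase, and ten minutes of agonist is too brief to alter its abundance appreciably.

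A consistently halved rise, backed by the interaction test, will therefore support the statement that the deletion impairs agonist-induced phosphorylation of the α2B receptor by native PC12 kinases, reducing the phosphoserine response by about half without abolishing it.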